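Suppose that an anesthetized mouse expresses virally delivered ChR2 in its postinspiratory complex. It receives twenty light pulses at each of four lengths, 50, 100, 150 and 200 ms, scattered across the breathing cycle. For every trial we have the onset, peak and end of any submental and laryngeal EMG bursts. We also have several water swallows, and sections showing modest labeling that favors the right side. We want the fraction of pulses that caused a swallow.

Begin with what generates a burst. When light triggers the swallow pattern generator, the circuit sets both order and duration. Define L as laryngeal peak time minus submental peak time, and write burst duration as D = a + bP, where P is pulse length. A swallow peaks in the submental muscles first and finishes by itself. Hence L > 0, b is near zero, and activity outlasts short pulses.

Now suppose that sparse, uneven expression drives both muscle groups without fully engaging the generator. Activity then depends on continued light, so it stays inside the pulse and b > 0. Normal sequencing is no longer enforced, and the larynx can peak first, giving L < 0.

Both processes produce two bursts, so counting paired bursts estimates the sum of their probabilities. To separate them, compute L for each trial, group trials by pattern, and fit b within each group. Label the reversed, pulse-bound pattern an atypical mixed response. Keep it distinct from mainly laryngeal activation and from no response, and flag unclear trials. Swallow probability is then true swallows divided by all pulses.

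This mechanism is a hypothesis with little evidence behind it. Verify that water gives L > 0, and compare response types with blind cell counts in further mice.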